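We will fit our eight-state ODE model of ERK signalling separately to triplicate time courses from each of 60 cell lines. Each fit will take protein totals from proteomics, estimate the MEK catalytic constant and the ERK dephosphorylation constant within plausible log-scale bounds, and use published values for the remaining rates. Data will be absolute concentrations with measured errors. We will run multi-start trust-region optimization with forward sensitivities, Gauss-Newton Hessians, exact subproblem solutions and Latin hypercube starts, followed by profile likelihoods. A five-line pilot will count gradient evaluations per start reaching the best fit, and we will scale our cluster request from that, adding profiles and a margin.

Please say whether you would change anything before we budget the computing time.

With only two free parameters and eight states, each fit is a small problem. Forward sensitivities bring the system to 24 equations, the exact trust-region subproblem costs almost nothing, and Latin hypercube starts cover a bounded plane well. Gauss-Newton Hessians could converge slowly if the published rates suit some lines poorly and leave large residuals, but the pilot uses real data and should reflect that cost.

The budget depends on whether the five pilot lines stand in fairly for the other 55. They share the equations, bounds, optimizer and triplicate design, leaving protein totals and response shapes as the main sources of variation. Extreme totals could make some lines stiffer, so that each gradient takes longer, or shrink the basin around the best fit. I would not be surprised by a severalfold spread between lines, but individual starts will probably take seconds, so a few slow lines should fit within the margin. Unsuccessful starts are also covered, since evaluations per start reaching the best fit, read as total effort divided by successes, includes their cost.

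The two constants oppose each other, so data near steady state might determine only their ratio. However, time courses in absolute units, with fixed totals and measured errors, leave no scaling or noise parameters to absorb the kinetics, and any sampled transient should help separate them. Where it does not, the profiles will say so. Those profiles are themselves cheap, because each point reoptimizes a single parameter. Errors in the fixed rates could shift the estimates, though that bears on their interpretation much more than on computing time.

I would change nothing. Run the five-line pilot and scale the request as proposed, as further tuning would probably cost more working time than it could save on the cluster.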